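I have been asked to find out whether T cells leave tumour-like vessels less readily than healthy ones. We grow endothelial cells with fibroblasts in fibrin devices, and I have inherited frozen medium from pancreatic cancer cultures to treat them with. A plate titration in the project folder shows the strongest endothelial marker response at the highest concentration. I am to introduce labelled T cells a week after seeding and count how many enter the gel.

The natural move is to take the concentration with the strongest marker response, but a plate cannot tell me whether vessels will carry cells. At half strength or above, tumour medium tends to distort networks so badly that perfusion becomes erratic. I could end up reporting poor extravasation when the T cells never arrived.

So I will begin at one-third and let flow settle the dose. After 24 hours in complete medium, the devices, controls included, will lose their added VEGF and FGF, because that is the schedule behind the one-third recommendation. From 48 hours, each 3 mL of feed will contain 1 mL of tumour medium and 2 mL of fresh medium carrying the other supplements at 1.5 times normal strength.

That recommendation rests on qualitative experience with a colorectal line, so I need a weaker dose and a cell-free medium control alongside it. I will also duplicate the pilot with VEGF and FGF left in, which suits untreated networks in some labs. Counting can begin once a condition yields visibly abnormal vessels that consistently conduct 70 kDa dextran at one week.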